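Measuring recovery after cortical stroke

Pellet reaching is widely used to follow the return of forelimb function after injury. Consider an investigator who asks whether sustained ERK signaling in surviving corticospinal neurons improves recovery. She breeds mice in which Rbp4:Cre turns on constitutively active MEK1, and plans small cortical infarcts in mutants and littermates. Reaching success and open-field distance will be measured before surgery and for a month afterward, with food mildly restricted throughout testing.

The important detail is that the MEK1 allele is inherited, so Rbp4:Cre also activates it in the liver. The resulting enlargement may conceal loss of body tissue, and customary restriction can bring illness or death that would be wrongly attributed to stroke.

Animals should instead eat freely except for 2-4 hours preceding a single 5-minute daily test, with controls treated alike. This schedule is unproven over a month or after surgery, so it needs a pilot beginning at 2 hours. Daily condition checks are essential. Sickness ends fasting and requires veterinary attention, and deaths require necropsy.

Preparation includes checking hepatic recombination and relative liver weight in a few age-matched animals. The cohort then receives sucrose pellets for at least a week, followed by two days each of habituation and shaping. Mice making 20 or more shaping reaches are scored on successes over attempts, with participation compared between genotypes and baseline learning confirmed in controls.

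Diminished open-field travel may reflect systemic disease. Linking it to layer V requires brain-restricted activation, such as local viral delivery.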